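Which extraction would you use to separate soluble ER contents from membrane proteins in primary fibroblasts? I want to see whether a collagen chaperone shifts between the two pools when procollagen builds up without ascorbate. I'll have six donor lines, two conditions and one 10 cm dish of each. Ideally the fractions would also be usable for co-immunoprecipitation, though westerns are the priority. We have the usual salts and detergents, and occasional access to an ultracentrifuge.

I'd use sequential saponin extraction, which suits twelve small samples and preserves many complexes that carbonate destroys.

Release cytosol with about 0.01% digitonin for 10 minutes on ice. Extract luminal contents for 30 minutes in 200 µL of HEPES-buffered saline (pH 7.4) with 0.2% saponin and protease inhibitors, spin at 16,000 g for 15 minutes, then solubilise membranes in 1% Triton. Blot equal proportions, including the final pellet, since procollagen aggregates can mimic membrane binding.

First titrate saponin (0.1 to 0.5%) on spare cells until PDI comes out and calnexin stays. Probe procollagen too, because bulky complexes may remain trapped. For co-IP, crosslink intact cells with 1 mM DSP in a separate run.

If separation is poor, use 0.1 M sodium carbonate and a 100,000 g spin for westerns only.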